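Separating mouse pups from their mothers and weaning them early is meant to model early-life stress. Pups weaned onto recovery gel do become light and high in stress hormone, but those given moistened chow remain close to normal. Malnutrition may explain the difference, since the gel provides little protein and no vitamins.

Physiologists who stretch isolated mouse muscle meet a related problem. In buffer with glucose and amino acids, growth signals switch on without any detectable rise in protein synthesis. In complete culture medium both increase, possibly because it is richer, though the responsible ingredient is unknown.

In each case food is provided, yet an apparent gap in it shapes the result.

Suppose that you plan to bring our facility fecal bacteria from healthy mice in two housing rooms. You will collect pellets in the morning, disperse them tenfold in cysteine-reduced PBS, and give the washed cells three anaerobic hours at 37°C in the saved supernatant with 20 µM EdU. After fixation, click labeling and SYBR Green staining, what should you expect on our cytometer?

This protocol demands new synthesis from a much diluted food source, and output falls whenever a necessary ingredient runs short. The supernatant stands where the gel and the muscle bath stood. Like the muscle, your bacteria would look less capable than they are, and you might blame the stain or decide that the rooms are alike.

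For this preparation, expect plenty of SYBR-stained cells and virtually no EdU-positive ones. The supernatant probably cannot support replication, although the cause is unproven. We ask you to combine it 1:1 with autoclaved, reduced BHI broth containing hemin before adding cells, which brings labeling close to that in broth alone. Bring a clicked no-EdU control and a pure-broth control, and suspect the medium if only the latter labels. When you write up, describe the positive cells as able to replicate under these conditions, without claiming that they were replicating in the mouse.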